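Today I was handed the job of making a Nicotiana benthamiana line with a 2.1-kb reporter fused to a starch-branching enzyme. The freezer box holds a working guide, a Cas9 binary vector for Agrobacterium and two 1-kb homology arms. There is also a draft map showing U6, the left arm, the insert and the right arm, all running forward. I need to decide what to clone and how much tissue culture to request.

What a promoter does for a donor can depend on which end it occupies. U6 can be useless on the left and give a severalfold gain reading backward from the right. If I built only the draft and saw nothing, I might blame polymerase III or retreat to a promoterless donor that could give me no lines. Yet the purpose is to open the duplex, and that may not require transcribing all 2.1 kb.

So I will clone three matched versions: the draft, one without a promoter, and one with U6 outside the right arm, antisense to the insert. Each needs guide sites at the module's outer edges to cut it out of the T-DNA.

My reporter must have an intron and sit in frame. I will infiltrate leaves with nuclease and guides unchanged, measure two days later, and divide by the promoterless value. After at least three independent experiments I will pick the leader, logging any flat result under its exact position and direction. If there is no time to screen, I will use right-end reverse.

That preference is thinly supported, so my locus may disagree. My designs also change position and direction together, and I cannot claim transcription is responsible unless I add a dead-promoter control.

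Two extras deserve thought. One is the staggered cutter vCas9. The other is tethering, with piggyBac terminal repeats flanking the donor and integration-defective piggyBac transposase fused to Cas9. I would fuse at the C-terminus, because the N-terminal arrangement weakens cutting. Each might about triple leaf signal, though I must not multiply the gains.

For tissue culture, ln(0.05)/ln(1−p) plants gives me a 95% chance of at least one event. A frequency of 9% calls for 32, but I will assume 3% and request about 100.

I will accept a line once both junctions are sequenced from outside the arms, the insertion proves full length, and it segregates in progeny.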